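How can a molecule sit in an instrument's beam and leave no trace? Spectroscopists track excited molecules by driving electrons out with a light pulse, yet a slow intermediate may never register, possibly because that state needs more energy than the pulse delivers. They then infer a faster process than really occurs. Whenever detection depends on form, being undetectable is easily confused with being gone. I thought of this while reading your proposal.

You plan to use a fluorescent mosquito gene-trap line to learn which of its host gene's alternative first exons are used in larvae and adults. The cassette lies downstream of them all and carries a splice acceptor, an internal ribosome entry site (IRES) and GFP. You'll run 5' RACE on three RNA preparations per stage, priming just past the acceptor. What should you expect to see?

Your survey, too, registers only one form of its subject. The primers are your pulse, and any message spliced beyond them is your hidden intermediate. A trap can glow strongly while host exons skip the designed acceptor and join a cryptic one just before the reporter, shedding the IRES and your primer sites. This is established for only one construct, and nobody knows why that acceptor wins. If yours does likewise, expect blank lanes or bands from a minority of messages. You might then call a first exon unused when it is busy.

Since the sites would be physically gone, extra cycles won't help. Place your reverse transcription primer 200–300 bases into GFP's coding sequence, your outer primer at 120–180 and your inner one at 50–100. Sequence even the shortest products, because a size difference could reflect either the first exon or the acceptor. Establish each real junction and trim away the cassette bases before assigning its first exon.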